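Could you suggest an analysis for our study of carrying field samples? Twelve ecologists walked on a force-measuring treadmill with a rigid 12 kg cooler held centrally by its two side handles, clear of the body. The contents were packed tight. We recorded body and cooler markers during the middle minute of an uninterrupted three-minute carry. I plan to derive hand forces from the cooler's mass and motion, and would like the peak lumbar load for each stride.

Your plan suits these recordings. The thing I look for is any moment when a table or floor shares the weight. Mass-based forces ignore that sharing, so spinal peaks in the opening and closing quarters of a lift can come out up to about 25% high and too near pickup or placement. Your middle minute contains neither event, and the hands bear the cooler throughout.

1. Smooth the cooler's trajectory and differentiate twice to obtain its acceleration, a. This captures the bounce of walking.
2. Load each hand with F = −(m/2)(a − g), using m = 12 kg and the gravity vector g.
3. Run inverse dynamics with the treadmill's ground reactions, without also adding the cooler's mass to the model.
4. Verify as usual that the vertical pelvis residual has a maximum and root-mean-square below 5% of those of the net external force. Published agreement is mixed, so your own check matters.
5. Extract each stride's L5/S1 peak and summarise by participant, keeping the whole minute.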